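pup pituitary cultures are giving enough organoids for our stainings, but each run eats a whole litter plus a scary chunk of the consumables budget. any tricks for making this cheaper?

If you use the full adult recipe, start with the medium, because pup cells can form many more organoids in a cheaper one. Keep your supplemented base with R-spondin 1, EGF, SB202190 and cholera toxin at your usual doses, as all four are needed. Leave out FGF2, FGF8, FGF10, SHH, IGF-1, Noggin, A83-01 and nicotinamide, which together seem to hold pup cells back. The gain may vary between labs, so split one prep between reduced and complete medium, three wells each, and compare number, size and your usual stains. Switch recipes between experimental series so your results stay comparable.

You can also get more stainings from each prep. Pool fixed organoids in 2% agarose, embed in paraffin and cut 5 µm sections, with two or three antibodies per section. One block can cover a panel that would otherwise take many wells.

Next, expand before you harvest. Split as fragments at about 1:2 every 10 to 14 days, with 10 µM Y-27632 for the first few days. Pituitary organoids have limited expansion without added IL-6, so stay within two or three passages and check your markers against the primary culture. Freeze spare fragments and test a thaw before relying on them.

For consumables, use 10 to 15 µl domes of 70% Matrigel in 48-well plates with 200 to 250 µl medium, and make only a week's medium at a time. Recombinant factors are probably your largest bill. R-spondin conditioned medium is much cheaper if a neighbouring lab makes it, though each batch needs testing.

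To use fewer pups, try seeding at half and a quarter of your usual density, and choose whichever gives the most organoids per input cell. BSA-coated tubes and tips reduce losses from such tiny glands, and colleagues' surplus wild-type pups of matching age and strain can replace dedicated litters if your approvals allow.

I'd start with the reduced medium, smaller domes, one passage and shared blocks, which together could plausibly cut the pups you need by half or more. Tint the agarose block with a little eosin so you can find the organoids when sectioning.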